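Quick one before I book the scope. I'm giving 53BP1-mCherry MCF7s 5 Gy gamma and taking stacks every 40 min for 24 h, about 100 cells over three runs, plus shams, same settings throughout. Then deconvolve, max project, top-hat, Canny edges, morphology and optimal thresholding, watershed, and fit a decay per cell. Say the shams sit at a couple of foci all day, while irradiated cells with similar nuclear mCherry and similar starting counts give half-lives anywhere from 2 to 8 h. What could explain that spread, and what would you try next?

My first thought is whether the threshold could create that spread, by counting noise in some cells or losing dim foci in others. But admitted noise would show up in the shams, and yours would be sitting at a couple of foci all day. Losing dim foci unevenly would need detection to differ a lot between cells, and you're comparing similar mCherry levels and starting counts under identical settings. A different cutoff might shift the half-lives together, but it's unlikely to pull matched cells fourfold apart. Counting statistics won't do it either: with a few dozen foci per cell, I'd expect roughly 20% scatter in the fitted half-life.

That leaves real differences between cells, and in an asynchronous culture the obvious one is cell-cycle phase. G1 cells rely mainly on end joining, while S and G2 cells also use slower homologous recombination. Replication can add new foci too, slowing the net decline. Chromatin context and repair protein levels could contribute within each phase.

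So I'd read the spread as mostly biological, with phase at irradiation as the leading candidate. Book the scope, and next add a green or cyan geminin reporter, or give a short EdU pulse just before irradiation and stain the tracked cells afterwards. Then compare half-lives by phase. If that's the cause, the groups should separate, probably with G1 faster and S-phase cells enriched at the slow end.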